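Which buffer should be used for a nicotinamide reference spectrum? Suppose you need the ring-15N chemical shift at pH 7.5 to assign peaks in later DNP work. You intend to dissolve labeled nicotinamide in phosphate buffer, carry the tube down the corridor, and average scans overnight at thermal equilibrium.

Neutral buffer is the usual choice, and its weakness appears with hyperpolarized samples. In some dissolution DNP work, nicotinamide's ring signal vanishes during neutral transfer but survives at pH 12–13. Labs report different outcomes, so compare both routes, including any neutralization loss, when you reach your DNP experiments.

This spectrum, however, uses thermal polarization, which builds up inside the spectrometer after the tube arrives. The walk cannot cost you any signal. Confirm the pH, allow enough recovery time between scans, and record the shift in your pH 7.5 phosphate buffer.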